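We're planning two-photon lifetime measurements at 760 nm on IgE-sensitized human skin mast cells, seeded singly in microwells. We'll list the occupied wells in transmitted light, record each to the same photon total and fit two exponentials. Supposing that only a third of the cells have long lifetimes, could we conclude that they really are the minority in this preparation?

An apparent minority can simply be the class that is hardest to see, as when mammary progenitors are overlooked because their clones are too small to notice. Mast cells invite this error in living dermis, where long-lifetime cells are about 2.5 to 2.7 times dimmer, contrary to the order in unsensitized cultures. Sensitized cultures show a milder reversal.

For that to bias a count, though, faint cells must be missed or their fits rejected. Your list is made in transmitted light, and every cell on it supplies the same number of photons. A dim cell merely takes longer.

So yes, you could draw that conclusion, given enough cells. Report the long-lifetime fraction as measured, with its confidence interval.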